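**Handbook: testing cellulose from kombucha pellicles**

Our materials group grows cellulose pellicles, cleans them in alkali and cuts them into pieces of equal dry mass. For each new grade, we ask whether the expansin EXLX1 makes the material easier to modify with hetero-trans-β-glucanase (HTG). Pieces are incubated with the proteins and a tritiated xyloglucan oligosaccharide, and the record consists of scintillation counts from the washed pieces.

Label becomes fixed when HTG links pellicle cellulose to the oligosaccharide, and expansin's contribution is the gain over a matched buffer control.

1. **Prepare reactions at pH 4.5, 5.5, 6 and 6.8.** HTG's optimum, 5.5, is a poor default because the gain there is negligible. Expect most at 4.5 and some at 6–6.8.
2. **Measure the pH of a scaled-up mock mixture.** Phosphate from the expansin stock shifts the succinate buffer.
3. **Add 0.33 mg/ml bovine serum albumin throughout.** Without it, any protein might imitate expansin by reducing HTG's immobilisation.
4. **Incubate triplicates with and without 20 µg/ml expansin for 24 hours at 22°C.** Include inactive-HTG blanks to establish background.
5. **Stop with 30% formic acid, then wash in cold and hot 6 M NaOH and running water.** This removes noncovalently bound label. Use face protection and resistant vessels.
6. **Divide blank-corrected expansin counts by blank-corrected control counts.** Adopt the pH with the largest consistent ratio and ample signal. Evidence is limited, so verify it for each grade.
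7. **Repeat with excess albumin.** A true expansin effect should remain.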